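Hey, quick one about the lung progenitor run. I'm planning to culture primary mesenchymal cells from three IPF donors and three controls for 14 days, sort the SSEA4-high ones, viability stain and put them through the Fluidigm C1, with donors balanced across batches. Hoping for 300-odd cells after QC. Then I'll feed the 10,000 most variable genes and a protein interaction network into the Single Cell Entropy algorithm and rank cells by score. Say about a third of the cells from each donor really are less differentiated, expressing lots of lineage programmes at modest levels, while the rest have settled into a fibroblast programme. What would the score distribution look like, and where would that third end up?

That third should end up at the high-entropy end, making up most of your top 100 or so cells. I'd expect a main peak of committed fibroblasts at lower scores and a smaller peak above it, or a right-hand shoulder if the two states grade into each other.

The algorithm weights the interaction network by each cell's expression and asks how many routes a signal could take. Modest expression of many lineage programmes keeps many routes open, especially through well-connected proteins, so the score is high. A settled fibroblast programme channels the signal through fewer routes and scores lower. The numerical gap may look small because these scores tend to occupy a narrow range.

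Sequencing depth adds some scatter, but C1 libraries are usually fairly deep, and both cell states pass through the same runs, so it should only blur the boundary. Since each donor contributes about the same fraction, the high-scoring group should contain cells from all six, IPF and control alike.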